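Injections of the signalling protein LIF are meant to restore embryo implantation in mice short of uterine glands. If the mice also respond weakly to progesterone, a dose on the normal day can fail while one given a day later works. The uterus becomes receptive late, and the standard schedule makes it seem beyond rescue.

Biochemists meet something similar when watching purified proteins gather into droplets. Weakly interacting variants can stay clear for many hours, probably because droplets are slow to get started, and so appear unable to condense. In both cases, a timetable suited to quick responders turns lateness into apparent inability.

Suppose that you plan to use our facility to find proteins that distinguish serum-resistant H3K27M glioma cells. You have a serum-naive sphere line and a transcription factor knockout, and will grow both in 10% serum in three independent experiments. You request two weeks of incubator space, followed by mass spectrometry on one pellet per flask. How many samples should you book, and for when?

Before we count samples, consider whether the cells you want will have appeared by then. Like the late uterus and the clear protein solution, a control flask at two weeks has yet to show its capacity. Both genotypes attach, and rare resistant controls may rebuild spheres only after two to three weeks of increased death. Because the laggard here is the control, haste shrinks the difference between genotypes. You would mostly profile attached and dying cells.

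Reserve ten weeks of space, and seed one million cells per T25 flask. Keep floating cells when feeding, and book sphere counts for weeks four to five, with the day set by a control pilot. Harvest spheres and adherent cells separately at week ten, because adherent controls can silence the factor and resemble knockouts. Two genotypes, two fractions and three experiments require up to twelve slots for that harvest, or nine if the knockouts make no spheres.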